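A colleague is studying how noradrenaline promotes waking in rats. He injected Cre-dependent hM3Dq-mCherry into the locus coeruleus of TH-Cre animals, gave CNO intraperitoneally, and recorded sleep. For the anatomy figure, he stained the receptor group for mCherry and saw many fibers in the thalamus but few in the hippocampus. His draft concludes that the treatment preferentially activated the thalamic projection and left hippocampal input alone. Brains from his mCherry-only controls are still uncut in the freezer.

The conclusion goes beyond the staining, and the frozen controls are the quickest way to test it. Because the tag is fused to hM3Dq, it reveals where receptor accumulates. An axon may contain too little to detect, even with antibodies, and still carry the extra spikes that systemic CNO evokes at its cell body. The figure could therefore make a broad manipulation look selective.

The evidence for this problem is qualitative and concerns hM4Di in mouse dopamine neurons. Whether it holds for his construct needs checking, as follows.

1. He should cut the control brains and use their unfused mCherry as the projection map, provided that serotype, promoter, titer, volume, coordinates and expression time are comparable. In future rats, a co-expressed cell-filling reporter of another color would allow comparison within each animal.

2. He should verify that both vectors labeled similar cells in the locus coeruleus and look for spread to neighboring catecholamine groups.

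3. He should stain and image matched thalamic and hippocampal sections under identical conditions. If both maps favor the thalamus, preferential targeting is supported. If unfused mCherry reveals more hippocampal innervation, that input was potentially activated, although labeling cannot prove that it was.

4. To assign an effect on waking to thalamus-projecting neurons, he should inject a retrograde Cre-dependent Flp vector into the thalamus and a Flp-dependent receptor vector into the locus coeruleus, then repeat the sleep recordings. Any collaterals of those cells would still be exposed.

5. Before saying that hippocampal input was left alone, he should measure noradrenaline release there with and without CNO.

For now, the draft can say: "Receptor immunoreactivity was dense in thalamic fibers and sparse in the hippocampus. The fusion may not reveal all axons, so activation by systemic CNO may have included hippocampal and other projections."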